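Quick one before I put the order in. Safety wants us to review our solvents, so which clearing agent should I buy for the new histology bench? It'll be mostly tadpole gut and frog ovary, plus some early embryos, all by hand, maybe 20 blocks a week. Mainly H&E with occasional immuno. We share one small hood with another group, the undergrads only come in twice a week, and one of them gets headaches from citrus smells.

I'd buy an aliphatic (isoparaffin) xylene substitute, such as Neo-Clear or Clear-Rite 3. These have little odour, work for H&E and routine immuno, and generally harden tissue less than xylene does. About 5 litres is a sensible first order. Avoid limonene products such as the original Histo-Clear, and check the safety data sheet for citrus terpenes, since some blends contain them.

- Order the maker's compatible mountant too, because DPX and similar media can turn cloudy with these solvents.
- Keep your last absolute ethanol fresh, as aliphatics tolerate very little water.
- Start with three clearing changes of 20 to 30 minutes for gut and small ovary pieces. Dewax with three changes of 5 minutes.
- Use lidded jars and ventilation, with pouring and coverslipping in the hood. It is still a flammable or combustible solvent and goes in solvent waste.

Keep a small bottle of xylene in the hood for early embryos and soaking off old coverslips. Yolky Xenopus blastulae and gastrulae can section better after long clearing, possibly because yolk exchanges solvents slowly. After ethanol and isopropanol, give them 12 to 16 hours in xylene, then an hour in wax at 65 °C. The substitute may not do the same, so compare on spare embryos.

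If ovary or embryos still crumble, try processing through isopropanol straight into wax, keeping the substitute for slides.

Run a spare piece of each tissue and one known positive immuno control before the students start. Tissue can wait in 70% ethanol between their visits, but shouldn't sit for days in clearant.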